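In single-channel recordings without added Mg2+, 5 mM Na-ATP can hide a type 1 IP3 receptor (IP3R1) mutant's defect in inhibition by high Ca2+. A mutant that shuts down like wild type at 5 mM ATP can stay more active than wild type at 100 µM ATP when Ca2+ exceeds 10 µM. Using only high ATP to maximize activity can therefore make a site that contributes to inhibition look irrelevant. Raising IP3 from 1 to 10 µM does not uncover the defect.

The masking depends on the Na-ATP level. Free ATP tunes the receptor's Ca2+ sensitivity, and saturation of this regulation is one possible cause, although another effect of millimolar Na-ATP, such as the added salt, could be responsible. Lowering Na-ATP works either way.

Compare mutant and wild type at 100 µM Na-ATP with 1 µM IP3 and no added Mg2+, and keep 5 mM ATP as a second condition. Lowering ATP costs little peak activity, but moves the peak from submicromolar Ca2+ to roughly 1–10 µM. At each ATP level, sample Ca2+ across the wild-type rise, peak and fall, going well above 10 µM. ATP binds Ca2+, so calculate and measure free Ca2+ in each buffered solution.

If your mutant looks normal but you have recorded only at 5 mM ATP, run this comparison before dismissing the site. Compare genotypes within each ATP level. Higher mutant open probability where wild-type activity falls, with similar activation and peak, indicates weakened inhibition. A gap only at 100 µM ATP shows masking, though not its cause; report both conditions. If neither level shows a gap, report no defect detected under these conditions, since both could miss one.

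Masking is established for mutations at one putative inhibitory Ca2+-binding site, the CD site, in human IP3R1 homotetramers in DT40 cell nuclei. Its persistence at 10 µM IP3 is established for that site's double mutant. The 100 µM ATP level works but is not a proven optimum. With other sites, other subtypes or Mg2+-containing solutions, compare low and high free ATP before reporting a negative result.

Using 5 mM ATP alone is right for showing that a mutant forms an IP3-gated channel, measuring unitary current, replicating data recorded at that level or establishing a defect already clear there. To decide whether an IP3R1 mutation weakens Ca2+ inhibition, make 100 µM ATP your main condition.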